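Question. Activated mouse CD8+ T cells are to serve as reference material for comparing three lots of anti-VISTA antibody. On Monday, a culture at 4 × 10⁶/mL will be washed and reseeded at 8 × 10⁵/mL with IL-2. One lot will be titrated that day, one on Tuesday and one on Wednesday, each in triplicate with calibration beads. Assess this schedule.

Model answer. The schedule treats a living standard as constant across a change in its culture conditions. If cells respond to that change, their drift is credited to whichever reagent is tested later. Beads correct only for the instrument, and triplicates share the bias.

Here the change is Monday's fivefold dilution. For unknown reasons, these cells lose surface VISTA within 24 hours below about 3 × 10⁶/mL, whereas dense cultures retain it for at least 72 hours. Two good lots could be rejected, or the decline attributed to activation, although activated cells can go on expressing VISTA.

All three lots should be titrated together, on cells taken directly from dense culture. Cells for later repeats should be reseeded at 3 × 10⁶ live cells/mL or more, starting with 200 µL per well in 96-well plates, and fed by partial exchange at constant volume.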